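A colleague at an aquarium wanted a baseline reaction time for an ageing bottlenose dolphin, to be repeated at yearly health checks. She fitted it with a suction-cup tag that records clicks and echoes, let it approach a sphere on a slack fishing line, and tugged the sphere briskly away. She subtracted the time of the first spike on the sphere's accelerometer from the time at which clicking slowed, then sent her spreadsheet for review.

Most people would pick that spike too, because it looks so precise. However, it marks the line taking up and the sphere turning on its attachment, and these hardly affect what comes back to the dolphin. Her figure could include around a tenth of a second of rig motion, comparable to the reaction being measured. A looser line next year could pass for a slower animal.

She can repair this with her existing audio. She should filter it to the dolphin's click band, extract the envelope after every click, and plot these as adjacent columns, with range equal to sound speed times echo delay divided by two. Each response should be timed from the bottom of the resulting V, where the sphere stops getting nearer and starts getting farther away. Trials without a clear corner should be dropped.

Simply subtracting 100 ms would not do, since her rig's lead is unknown until she measures it. Integrating acceleration is also unreliable, because tilt mixes in gravity. The sensor's proper job is to match pull strength between years, using root-mean-square acceleration, with gravity removed, over the 500 ms after the first transient.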